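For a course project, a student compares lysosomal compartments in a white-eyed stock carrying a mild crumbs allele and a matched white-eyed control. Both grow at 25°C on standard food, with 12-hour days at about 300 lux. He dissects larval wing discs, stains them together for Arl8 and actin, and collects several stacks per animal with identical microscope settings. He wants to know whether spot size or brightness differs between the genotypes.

**1. What would a hasty verdict of "too little light" get wrong?**

It would discard usable samples by applying a photoreceptor requirement to another tissue. In adult white-eyed retinas with this allele, the early Arl8 defect needs light, probably because rhodopsin turnover loads the lysosomes. That assay uses 12-hour days at 2,100–2,500 lux with dark nights, and dimming risks missing the difference.

**2. Which fact settles the matter here?**

He dissected wing discs. They have no rhabdomeres and none of the photoreceptor's heavy, light-driven rhodopsin traffic. Ordinary incubator lighting is appropriate, and he has no reason to repeat the work under brighter lamps.

**3. How should he proceed?**

He should run the usual comparison. He outlines matching disc regions in the actin channel, applies one spot-detection rule throughout, and averages size and intensity for each larva. He then divides by the same experiment's control mean and compares genotypes with larvae as replicates. Whether or not they differ, he reports the estimate and its uncertainty as a finding about wing discs.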